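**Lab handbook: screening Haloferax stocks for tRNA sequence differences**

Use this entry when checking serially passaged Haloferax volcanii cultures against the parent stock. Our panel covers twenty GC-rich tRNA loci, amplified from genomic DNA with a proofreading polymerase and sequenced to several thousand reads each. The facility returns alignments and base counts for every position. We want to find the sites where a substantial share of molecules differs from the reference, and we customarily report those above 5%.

Apply the customary 5% threshold to all four bases.

Separate thresholds are needed when tRNA itself is copied by BoMoC reverse transcriptase for OTTR-seq. There, apparently unmodified G and C often show more than 5% mismatches, so confident calls require over 10% at those bases. This panel starts from genomic DNA and involves no reverse transcription. After quality filtering, its substitution errors are normally well below 1% at any base.

1. **Trim adapters and primers, and discard low-quality bases.** Primer-derived sequence hides the template's true sequence, and poor base calls add false differences.

2. **Keep reads that map uniquely.** Related tRNA genes resemble one another, so use the flanking sequence to prevent a misplaced read from appearing as a variant.

3. **Require at least 1,000 reads, then divide the alternative-base count by coverage.** At that depth, a 5% variant has about fifty supporting reads, comfortably more than ordinary error supplies.

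4. **Report every position above 5%, whatever its reference base.** Raising the G/C threshold to 10% would discard real variants across most of the panel.

5. **Inspect both read directions and the parent sample.** Support confined to one direction, where both have coverage, suggests a sequencing artifact. A difference already present in the parent did not arise during passage. The parent also provides a routine check that the run's error level is low.

6. **Confirm important or borderline calls with a fresh PCR.** An early copying error can become abundant when little template is used, but it is unlikely to recur independently.

7. **Record the calls as DNA variants with their read fractions.** Haloferax carries many chromosome copies, so a fraction of reads need not equal a fraction of cells. Note that variants rarer than 5% fall outside this screen.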